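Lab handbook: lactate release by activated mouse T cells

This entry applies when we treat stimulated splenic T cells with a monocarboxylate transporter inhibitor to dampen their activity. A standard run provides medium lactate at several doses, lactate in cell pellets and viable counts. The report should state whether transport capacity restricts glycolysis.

1. Measure permeability, because dose and pellet lactate cannot supply it. Keeping drug present, load with 30 mM lactate, withdraw it quickly, and calculate intrinsic buffering capacity × initial alkalinisation rate / ([H⁺]in[lactate]in).
2. Track intracellular pH, since slight acidification from drug or medium slows glycolysis directly.
3. Compare sustained output over 16 hours with permeability. Proportional losses at steady intracellular pH support export limitation.
4. Test added L-lactate, because outcomes differ between cells. Accumulation can restore export in pancreatic cancer lines, yet lactate slows mouse T-cell glycolysis, and breast cancer or osteosarcoma output may stay reduced.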